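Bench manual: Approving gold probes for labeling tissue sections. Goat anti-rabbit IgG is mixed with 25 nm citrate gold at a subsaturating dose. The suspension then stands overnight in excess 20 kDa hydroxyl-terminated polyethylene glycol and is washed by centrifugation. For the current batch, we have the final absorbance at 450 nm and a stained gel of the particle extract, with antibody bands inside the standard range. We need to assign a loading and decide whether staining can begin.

Rejecting this batch because it spent a night in PEG would confuse two different reagents. Excess PEG-thiol, applied overnight and washed away, can reduce adsorbed antibody to undetectable amounts even when the antibody went on first with room to spare. A sulfur-terminated PEG linker then saves approximately half of what was added. Not every lab sees that loss, so test thiol-treated batches with and without the linker.

Our polymer ends in hydroxyl groups and has no sulfur to compete for gold. Ordinary adsorption is appropriate, and approval proceeds normally.

1. Convert the bands to IgG mass with unmodified standards, because this antibody carries no covalent PEG.
2. Find the moles of gold particles extracted for that lane from volume and absorbance, using 1.1 × 10⁹ M⁻¹ cm⁻¹. This accounts for particles lost during washing.
3. Record (IgG mass / IgG molar mass) / moles of particles, so that batches can be compared.
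4. Begin staining with a known positive section and a section lacking primary antibody, since loading alone does not establish specificity.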